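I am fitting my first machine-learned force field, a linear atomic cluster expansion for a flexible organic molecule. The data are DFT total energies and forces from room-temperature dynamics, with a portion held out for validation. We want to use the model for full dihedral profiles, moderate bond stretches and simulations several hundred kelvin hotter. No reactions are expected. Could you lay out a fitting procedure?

The choice that deserves most care is the zero of energy. ACE interaction terms vanish when atoms separate, so the customary subtraction of the mean tells the model that pulling the molecule into atoms costs nothing. That slightly improves test errors, yet it can turn an unsampled torsional barrier into a drop with every bond intact. Referencing to free atoms forces a deep binding well, which is probably why the energy then tends to rise outside the data.

1. Calculate E0(Z) for an isolated atom of each element Z, in its ground spin state, with your training DFT settings.
2. Build targets E_bind = E_total − Σ_Z N_Z E0(Z), where N_Z is the atom count. They should be several negative eV per atom. Leave them uncentered and allow no free intercept.
3. Hold the one-body terms at E0(Z) and fit energies and forces jointly. Supply raw totals if your code subtracts the references itself.
4. Put an inner cutoff on the many-body basis to suppress short-range oscillations, and add a low-degree pair basis for repulsion.
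5. Minimize ‖Ψc − t‖² + λ‖Γc‖², with weighted design matrix Ψ, coefficients c and weighted targets t. Make Γ diagonal, with entries Σ(n^p + l^p) over each function's radial and angular indices, approximating its pth derivative.
6. Select λ and p using validation errors plus a few DFT torsion and stretch scans reaching past the data. Accept somewhat worse forces to remove false dips.
7. Test fresh scans, run the model at your target temperature, and recompute snapshots with DFT.

That last check matters because direct support for this reference is thin, and its benefit in hot dynamics is inferred. Force errors may still double or worse on heating, and mixed-temperature training recovers only part of that. Quantitative dissociation energies would require training on fragments.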